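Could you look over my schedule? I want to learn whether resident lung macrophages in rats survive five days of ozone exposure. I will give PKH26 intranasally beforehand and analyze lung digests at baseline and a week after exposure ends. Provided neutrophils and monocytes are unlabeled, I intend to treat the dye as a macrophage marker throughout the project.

Examine dendritic cells while the exposures are under way. In BALB/c mice challenged with dust mite, cells gated as CD11b-positive dendritic cells become briefly dye-positive although monocytes and granulocytes essentially do not. Your schedule could miss the same thing if it occurs in rats.

Try days 2 and 5, comparing dye plus ozone, dye plus matched clean air, and ozone without dye, which sets your threshold. Keep separate alveolar and interstitial baselines, since both compartments take up label in those mice. Identify macrophages and exclude dendritic cells by markers before calling anything resident.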